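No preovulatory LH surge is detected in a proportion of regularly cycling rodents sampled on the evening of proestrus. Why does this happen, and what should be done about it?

Most often the surge is missed or the day is misjudged. Onset varies by hours between animals, and a proestrous smear predicts it imperfectly, especially in mice. Sometimes it really is delayed or blocked by stress, disturbed lighting or an insufficient estradiol rise.

Confirm two consecutive cycles, habituate animals to handling, and take tail-tip samples every 30 to 60 minutes, from about three hours before lights-off until four hours after, starting earlier in rats.

Check the oviducts next morning. Eggs in the ampulla suggest a missed surge or an assay problem. If it's empty, tease open the whole oviduct, since stressed mice occasionally have eggs farther down, apparently from early ovulation. Two completely empty oviducts suggest misstaging, delay or blockade. Set exclusion rules beforehand and report the proportion surging, since dropping negatives can hide a treatment effect.

If predictable timing matters more than a natural cycle, use ovariectomized, estradiol-primed animals.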